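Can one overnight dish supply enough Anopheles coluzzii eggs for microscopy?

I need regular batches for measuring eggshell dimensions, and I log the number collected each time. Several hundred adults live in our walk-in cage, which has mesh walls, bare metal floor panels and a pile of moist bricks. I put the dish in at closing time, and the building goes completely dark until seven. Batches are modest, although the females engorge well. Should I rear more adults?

One dish can be enough for that many mosquitoes. Before rearing more, look closely at those panels on the morning after a collection. Your species' near relative, Anopheles gambiae, frequently lays on reflective floors when a large cage is left pitch dark. Extra adults could just mean extra wasted eggs.

The change most worth trying is a small pool of dim light on the dish, lasting from dusk to morning, close to where the females rest.

Start on the second or third afternoon after the blood meal. Wipe clean a few measured squares of floor. Fit a waterlogged sponge, or cotton wool, into a 16 cm Petri dish, top it with filter paper and put it alongside the bricks.

Next, position a lamp that gives off little heat so that it barely reveals the paper and lights as little metal as possible. There is no established colour or intensity. Keep the ordinary day and night schedule, but confirm that the lamp's outlet stays powered when the building shuts down. A general night light will not make the dish stand out.

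At seven, take out the dish and switch the lamp off. Count the eggs on the paper and in the squares. Multiply eggs per square metre by the floor's area, then work out the share you caught: paper eggs/(paper eggs + estimated floor eggs). Set aside around 200 eggs and score hatching three days later. For reference, 85–90% is achievable in settled gambiae colonies.

Finally, rotate through a few light levels and darkness on similar collection nights, and settle on the dimmest that catches most eggs. This check matters because the practice comes from one gambiae strain background in one insectary, and the idea that metal mimics water remains unproven. Should coluzzii respond poorly, try laying matte sheeting over the panels.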